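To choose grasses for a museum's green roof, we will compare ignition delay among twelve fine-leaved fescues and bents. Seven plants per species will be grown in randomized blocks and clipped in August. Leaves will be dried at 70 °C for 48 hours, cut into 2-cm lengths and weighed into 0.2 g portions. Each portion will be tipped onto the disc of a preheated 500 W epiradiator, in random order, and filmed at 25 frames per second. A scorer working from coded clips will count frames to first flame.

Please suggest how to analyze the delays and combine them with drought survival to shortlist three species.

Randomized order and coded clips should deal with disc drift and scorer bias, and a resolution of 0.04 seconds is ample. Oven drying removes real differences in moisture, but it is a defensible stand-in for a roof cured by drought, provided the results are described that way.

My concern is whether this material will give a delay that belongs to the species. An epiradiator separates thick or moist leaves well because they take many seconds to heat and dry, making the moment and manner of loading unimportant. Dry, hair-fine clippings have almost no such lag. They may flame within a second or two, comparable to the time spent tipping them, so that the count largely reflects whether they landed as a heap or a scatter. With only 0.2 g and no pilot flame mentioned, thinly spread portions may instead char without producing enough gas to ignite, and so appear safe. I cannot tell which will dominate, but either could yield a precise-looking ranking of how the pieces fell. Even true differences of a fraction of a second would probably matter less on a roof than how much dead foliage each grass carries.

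If the leaves may ignite as fast as we can load them, what could we change to lengthen the delay? Heating time depends on the heat reaching the sample, and we control that. Lifting the leaves off the disc removes direct contact and should stretch the delays while loading time stays the same. Extra replicates or frames would do nothing comparable.

I would support each portion on wire mesh, starting about a centimeter above the disc, and find the working height with spare leaves from the finest and coarsest species. Raise it until the quickest ignition takes clearly longer than placement, but keep it low enough that every species still flames. Hold that geometry fixed and spread all portions alike. Analyze log delay with species fixed and block random, treating plants as replicates and listing failures to flame separately. Exclude species below a drought survival threshold set in advance, and shortlist the three with the longest delays, preferring those with less dead foliage wherever the differences are small.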